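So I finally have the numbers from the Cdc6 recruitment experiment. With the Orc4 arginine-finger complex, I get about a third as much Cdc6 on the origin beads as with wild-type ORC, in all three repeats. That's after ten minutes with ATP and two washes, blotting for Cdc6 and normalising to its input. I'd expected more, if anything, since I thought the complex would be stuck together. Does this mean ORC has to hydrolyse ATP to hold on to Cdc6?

No, not yet. My first guess is that less mutant ORC bound or survived the washes, because the arginine-finger mutation can weaken ATP-stimulated origin binding as well as block hydrolysis, especially with higher salt and competitor DNA. Normalising to Cdc6 input leaves out how much ORC was on the beads. Cdc6 is also recruited well in ATPγS, so hydrolysis is not generally needed to hold it.

Reprobe your existing blots for an ORC subunit and calculate Cdc6 per bound ORC, using a dilution series to check linearity. If ORC is also down to a third, recruitment is normal and the difference lies in DNA binding or, less likely, the active fraction of that prep. Titrate the mutant to equal occupancy, lowering the salt for both proteins if needed, and try a second prep if it still lags.

If ORC is equal, the mutation may weaken Cdc6 binding independently of hydrolysis. Nor would it necessarily lock the complex together, since Cdc6 has its own ATPase, which can still promote release.

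Next, compare both ORCs in ATP and ATPγS, blotting for ORC and Cdc6, with a no-ORC control. Keep nucleotide in the washes, and compare one quick wash with your usual two. If wild type holds Cdc6 in ATPγS while the mutant stays low, blame the substitution or the prep. If ATPγS rescues the mutant, suspect release driven by Cdc6 hydrolysis, and test a Cdc6 ATPase mutant. Only if ATPγS lowers wild type to the mutant level would I pursue a hydrolysis requirement. Even then it need not be ORC's, since ATPγS inhibits Cdc6 too.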